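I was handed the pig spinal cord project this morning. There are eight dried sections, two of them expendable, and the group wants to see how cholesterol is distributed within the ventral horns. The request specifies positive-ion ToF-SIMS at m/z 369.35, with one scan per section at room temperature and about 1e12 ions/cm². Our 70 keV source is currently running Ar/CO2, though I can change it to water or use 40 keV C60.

Staying with gentle Ar/CO2 is tempting, but sparing molecules only helps if enough get ejected and ionised. In dried brain under these conditions, harsher C60 yields more m/z 369. My targets are grey matter, though, which Ar/CO2 can almost lose, and so can C60, depending on the lab. I will therefore start with water.

Water also leads on films and in negative mode, but rankings shift with sample and polarity, and cord may differ from brain. I will give the expendable sections equal doses of each beam on separate patches, then compare counts / (dose × area) in horns and white columns.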